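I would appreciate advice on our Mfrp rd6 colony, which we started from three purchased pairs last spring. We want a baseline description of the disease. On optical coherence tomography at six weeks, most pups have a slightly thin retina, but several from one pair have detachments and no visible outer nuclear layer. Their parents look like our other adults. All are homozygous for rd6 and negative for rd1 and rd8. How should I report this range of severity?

Most people would repeat the rd1 test and, when it came back negative, report variable expression of rd6. But that assay targets Pde6b exon 7 and will always miss rd10 in exon 13. Purchased rd6 stock can harbor rd10, and two carrier parents would give about one-quarter homozygous pups with just this appearance.

Amplify exon 13 from all breeders, the severe pups and their milder siblings, and Sanger sequence c.1678C>T. If rd10 is responsible, the severe pups will show only T on the coding strand, and both parents will show overlapping C and T. Rebuild from rd6 homozygotes showing only C and free of rd1 and rd8. Removing the severe pups alone would leave carriers behind.

Take your baseline from the rebuilt colony, scanning its first litters at four and six weeks for anything the panel misses. If outliers remain unexplained, sequence affected and unaffected relatives' genomes at about 30-fold coverage.

Avoid claiming that detachment requires both mutations, since that would need an rd10-only comparison. The frequency of this contaminant is also unknown.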